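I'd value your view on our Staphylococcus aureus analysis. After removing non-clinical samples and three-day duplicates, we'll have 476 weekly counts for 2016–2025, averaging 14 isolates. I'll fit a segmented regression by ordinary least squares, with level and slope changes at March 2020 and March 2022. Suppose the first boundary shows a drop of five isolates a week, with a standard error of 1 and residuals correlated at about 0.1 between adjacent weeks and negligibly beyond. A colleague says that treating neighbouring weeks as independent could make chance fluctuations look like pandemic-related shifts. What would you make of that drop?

I'd take that drop as real. I did wonder about treating neighbouring weeks as independent, since positive correlation makes ordinary least squares standard errors too small. But how much too small here? With 0.1 at one week and essentially nothing beyond, the variance grows by a factor of roughly 1 + 2 × 0.1, or 1.2. That takes your standard error from 1 to about 1.1, leaving the drop about 4.5 standard errors from zero. The error would have to be around 2.5 to threaten significance, so my worry doesn't hold. Report a fall of five isolates a week at March 2020, with a 95% interval of roughly three to seven.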